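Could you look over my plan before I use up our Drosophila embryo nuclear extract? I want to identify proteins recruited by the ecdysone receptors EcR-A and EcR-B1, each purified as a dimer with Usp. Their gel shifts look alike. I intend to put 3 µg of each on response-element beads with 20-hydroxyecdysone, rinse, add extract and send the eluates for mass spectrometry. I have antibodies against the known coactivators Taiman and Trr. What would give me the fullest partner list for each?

Spend some extract finding out how much of each receptor recruits best. A generous load could shorten your list, because coactivator recovery can rise with added factor and then drop. Similar gel shifts cannot tell you where that happens, and the best inputs could differ several-fold.

Neither your rinse nor spare DNA capacity guarantees protection. Bound receptor can come off during the extract incubation and might then keep coactivators in solution. That mechanism is unproven, and I don't know whether EcR shows the decline, so let this pilot decide.

First, settle the DNA amount, extract batch and amount, volume, timing and washes you will use for the real samples. Take each dimer through that entire procedure, with hormone, at doubling inputs from roughly 0.06 to 4 µg. Include beads without receptor.

Next, blot the eluates for Taiman, Trr and the common region of EcR. As a loading control, use a protein that binds the DNA beads regardless of receptor. Provided both isoforms recruit Taiman, make it your benchmark. For each isoform, pick the smallest input that brings its background-subtracted signal close to the maximum. If an end point wins, extend the range in that direction. Make sure Trr also comes down well.

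Then prepare three independent pulldowns per isoform at those inputs, however unequal, with no-receptor controls. Compare aliquots on one gel and submit the rest. For each partner, give both absolute recovery and (partner signal − no-receptor signal) / EcR remaining after the last wash. Don't interpret that as affinity.

Finally, before calling a partner isoform-selective, retest it at half and twice your chosen inputs, since recruitment per receptor can vary with dose. Follow up in cells by chromatin immunoprecipitation. Should you need equal occupancy, choose a level at which neither curve has turned down. A new extract or template will need a new pilot.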